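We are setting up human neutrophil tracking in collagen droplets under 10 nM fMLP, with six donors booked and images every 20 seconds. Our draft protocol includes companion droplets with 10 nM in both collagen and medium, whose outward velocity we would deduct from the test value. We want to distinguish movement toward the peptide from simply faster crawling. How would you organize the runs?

Use the companion droplets to measure speed, and report their drift separately. Cells can edge outward despite matched doses, possibly because collagen adsorbs peptide, although the evidence is sparse. Deducting that drift could erase much of a weak response.

Give every donor four conditions: fMLP outside only, inside only, in both places and in neither. Calculate chemotaxis as outside-only radial velocity minus peptide-free radial velocity, which should be near zero. Confirm that inside-only cells travel inward. Calculate chemokinesis as speed with fMLP in both places minus speed without it.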